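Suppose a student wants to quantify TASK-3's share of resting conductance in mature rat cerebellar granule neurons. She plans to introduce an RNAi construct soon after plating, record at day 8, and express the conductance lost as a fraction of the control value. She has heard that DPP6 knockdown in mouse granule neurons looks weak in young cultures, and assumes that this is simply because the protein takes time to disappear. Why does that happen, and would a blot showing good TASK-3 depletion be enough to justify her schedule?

The critical feature of this plan is that both terms of the fraction come from eight-day-old neurons. If either the control conductance or the part removed by RNAi changes with age, the calculated share may misrepresent mature cells.

In mouse granule cultures, DPP6 knockdown changes resting conductance much more at about two weeks than at 8–10 days. The neurons' electrical properties are still changing at the earlier age and stabilise at about two weeks. Immaturity is the more plausible reason for the small early effect, though the slow protein loss that the student assumes could also be responsible. A good blot is therefore insufficient: it shows depletion, but says nothing about whether the cells have settled electrically.

TASK-3 in rat neurons may follow a different timetable, so the recording age should be chosen as follows.

1. Divide one preparation into sister cultures, and give them control or TASK-3 RNAi on the same day.
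2. At days 8–10, measure resting conductance in about ten cells from each group.
3. At days 14–18, repeat with the same solutions and voltage protocol.
4. At each age, subtract mean knockdown conductance from mean control conductance, and compare the two gaps.
5. Compare the controls across ages. Matching the groups by age is necessary, but does not by itself show how large an effect will become.

In the main experiment, calculate the share as (control conductance − knockdown conductance) / control conductance, using cells of the same age. Verify depletion at that age too, since residual channels will lower the estimate.

The student should keep day 8 only if both the gap and the controls are similar at the two ages. If the gap grows or the controls drift, she should take days 14–18 as her first window for measuring TASK-3's share.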